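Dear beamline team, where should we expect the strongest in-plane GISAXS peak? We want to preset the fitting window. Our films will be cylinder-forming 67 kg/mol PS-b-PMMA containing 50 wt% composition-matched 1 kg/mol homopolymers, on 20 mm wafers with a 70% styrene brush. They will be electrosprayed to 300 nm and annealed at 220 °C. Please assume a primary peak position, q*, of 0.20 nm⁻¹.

Dear colleague, the answer depends on orientation, and your brush's reputation was earned with polymer containing no diluent. Abundant short chains can change what a surface favors, probably because they accumulate against it and promote the arrangement that leaves them most room there.

For you, that means short PS spreading over the brush along with the matrix, which is easiest when the cylinders lie parallel to the wafer. A narrow window centered on 0.20 nm⁻¹, appropriate for upright cylinders, could miss the main peak and make a well-ordered film look poor.

Expect horizontal cylinders, the reverse of neat copolymer on this brush. The dominant in-plane peak should be near (√3/2)q*, about 0.17 nm⁻¹, so set the window to roughly 0.15–0.23 nm⁻¹ to cover both positions. Don't report the resulting 36 nm apparent period as swelling from 31 nm. Please bring several lower-loading films so that we can establish q* by following it through the series, and reserve a piece for cross-sectional microscopy to confirm the orientation at depth.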